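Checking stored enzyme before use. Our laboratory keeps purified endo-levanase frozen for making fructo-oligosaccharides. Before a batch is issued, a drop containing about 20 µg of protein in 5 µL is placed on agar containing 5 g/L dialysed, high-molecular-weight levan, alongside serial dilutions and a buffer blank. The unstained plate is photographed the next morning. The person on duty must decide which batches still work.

Levan agar can become more opaque when its polymer is only partly cut. Concentrated enzyme may give a clear centre with a turbid rim, while weaker drops may give turbidity alone.

1. Log cloudy and clear zones separately and accept both provisionally, because demanding clearing could condemn usable enzyme.
2. Take plugs from each zone, its border, remote agar and the blank. The last two reveal any sugars already present.
3. Melt them at 100°C and load 0.5 µL on silica, with levan, fructose, sucrose, 1-kestose and nystose as references.
4. Separate the fragments by developing twice in chloroform, methanol and water (90:65:15) in a fume hood.
5. Reveal them by dipping in water-saturated butanol containing 3% urea and 1 M phosphoric acid, then heating at 120°C for 10 minutes. A ladder found only near enzyme drops supports endo-activity.
6. Compare batches by initial reducing-sugar release, since the dose needed for clearing is not established.

These appearances rest on limited evidence, so repeat the chromatography whenever the enzyme or levan source changes.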